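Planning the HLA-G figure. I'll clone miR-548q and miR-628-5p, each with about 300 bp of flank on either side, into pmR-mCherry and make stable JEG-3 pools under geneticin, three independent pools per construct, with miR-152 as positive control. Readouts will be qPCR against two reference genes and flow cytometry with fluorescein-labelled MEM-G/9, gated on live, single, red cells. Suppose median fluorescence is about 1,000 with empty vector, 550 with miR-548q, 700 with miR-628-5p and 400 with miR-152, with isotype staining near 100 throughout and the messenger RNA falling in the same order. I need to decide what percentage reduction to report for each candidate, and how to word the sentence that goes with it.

I first need to remove the signal that isn't HLA-G. Subtracting the isotype value of 100 leaves 900 for empty vector, 450 for miR-548q, 600 for miR-628-5p and 300 for miR-152, so the candidates retain one half and two thirds of the specific staining.

If my conclusion proved wrong despite good controls, where would I look? Stable transfection, geneticin or mCherry might lower HLA-G, but the empty-vector pools share all three, and independent pools make an integration accident unlikely. What empty vector can't reveal is an effect of overproducing any hairpin. To explain even the weaker candidate, that burden would have to remove a third of surface HLA-G in live cells and lower its messenger RNA relative to two reference genes. Competition for the microRNA machinery would more naturally relieve repression, and stable expression from a polymerase II transcript with native flanks is a fairly mild way to load it. I think an artefact that large is unlikely. An irrelevant hairpin would test it, but its absence doesn't undermine the comparison with empty vector.

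I also wonder about the antibody, since MEM-G/9 recognises folded HLA-G associated with beta-2 microglobulin, and impaired assembly could reduce staining. However, the messenger RNA falls in the same order, which assembly failure alone wouldn't explain. Reduced expression is the likeliest reading, although claiming direct binding would require a 3′ UTR reporter with mutated sites.

I would report 50% for miR-548q and 33% for miR-628-5p, calculating each pool separately to obtain the spread. My sentence would be: "Stable overexpression of miR-548q or miR-628-5p in JEG-3 cells reduced surface HLA-G by approximately 50% and 33%, respectively, relative to empty vector (isotype-subtracted median fluorescence), compared with 67% for the positive control miR-152, with corresponding decreases in HLA-G mRNA."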